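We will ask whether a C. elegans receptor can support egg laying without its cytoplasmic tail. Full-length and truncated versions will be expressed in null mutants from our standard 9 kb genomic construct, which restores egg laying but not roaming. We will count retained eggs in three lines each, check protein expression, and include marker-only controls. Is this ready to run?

Review: A transgene that restores only some of a gene's functions may be missing distant regulatory DNA. That misleads when a failure due to the clone's boundaries gets blamed on the gene or protein. If roaming were your readout, I would ask for overlapping fosmids extending 25–40 kb each way, well past any mapped element, with trimming afterward.

Your construct may well lack such sequence. But your question concerns egg laying, which it already restores, and both versions have identical flanks. Whatever roaming requires cannot explain a difference between them in retained eggs. Go ahead with the 9 kb constructs as written.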